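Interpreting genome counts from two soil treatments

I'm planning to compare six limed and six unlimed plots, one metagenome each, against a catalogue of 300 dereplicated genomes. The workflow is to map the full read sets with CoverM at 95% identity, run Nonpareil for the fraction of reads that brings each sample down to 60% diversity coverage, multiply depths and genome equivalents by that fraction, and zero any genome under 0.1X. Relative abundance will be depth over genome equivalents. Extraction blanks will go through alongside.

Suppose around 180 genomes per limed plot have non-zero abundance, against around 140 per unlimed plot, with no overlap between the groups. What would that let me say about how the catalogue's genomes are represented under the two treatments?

You are scaling depths instead of subsampling and remapping, but reads map independently, so scaling gives the mean depth that random subsampling would produce. At 0.1X, a 4 Mb genome has roughly 2,700 reads of 150 bp, so the omitted sampling noise is about 2%. That could flip a few borderline genomes either way, but cannot explain a gap of 40. In relative abundance, the fraction simply cancels.

You could therefore say that, at matched diversity coverage, limed plots consistently have more catalogue genomes above your detection threshold, about 60% of the catalogue against 47%. Unequal sequencing effort would not explain the difference, and the zeros mean below threshold, not necessarily absent.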